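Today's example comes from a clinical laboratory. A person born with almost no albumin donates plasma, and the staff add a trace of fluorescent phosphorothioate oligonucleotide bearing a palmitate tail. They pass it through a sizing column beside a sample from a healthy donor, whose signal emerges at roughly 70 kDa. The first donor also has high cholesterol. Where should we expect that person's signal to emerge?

You may be tempted to say lipoproteins, but the peak could stay put. The backbone binds proteins too, including histidine-rich glycoprotein, which is roughly albumin-sized. So divide every carrier's binding-site concentration by its Kd and compare. One micromolar of a five-nanomolar binder scores 200, while ten micromolar HDL at 300 nanomolar scores about 30. Use this donor's own concentrations, including the raised lipoproteins. Our evidence is slim and comes from mice, so confirm the carrier by removing it and adding it back. A peak at albumin's size never proves that albumin is responsible.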